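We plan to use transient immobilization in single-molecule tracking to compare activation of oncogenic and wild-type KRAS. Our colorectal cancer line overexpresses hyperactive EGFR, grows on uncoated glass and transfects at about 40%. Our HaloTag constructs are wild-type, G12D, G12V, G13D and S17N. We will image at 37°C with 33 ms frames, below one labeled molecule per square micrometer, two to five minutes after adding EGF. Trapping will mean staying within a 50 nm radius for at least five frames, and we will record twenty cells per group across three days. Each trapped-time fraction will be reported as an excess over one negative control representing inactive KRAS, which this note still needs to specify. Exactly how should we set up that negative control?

Whatever we subtract should have the trapping that KRAS shows when it is GDP-bound and otherwise behaving normally. Our two ready candidates are unstimulated wild-type and S17N.

Wild-type without EGF is doubtful in this line. Overexpressed, hyperactive EGFR may keep loading it with GTP even after serum starvation, so we could end up subtracting real activation.

S17N seems to solve that, but it is inactive for an awkward reason. It binds nucleotide poorly and holds on to exchange factors such as SOS, which active EGFR recruits through GRB2. Two to five minutes after EGF, our cells should have plenty of those receptor complexes, so S17N might be immobilized on them without engaging any effector. We don't know that it will be, but our 50 nm, five-frame rule couldn't distinguish that from activation. It could test as completely inactive biochemically and still give an inflated baseline. Differences between constructs would survive the subtraction, but their excesses and ratios would be distorted.

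We could use HaloTag carrying only the KRAS membrane anchor, although that would omit any trapping contributed by the inactive G domain. Wild-type with EGFR inhibited keeps the whole protein while removing the main drive for both GTP loading and SOS recruitment. Its weaknesses are that other receptors might sustain loading, and that inhibition might alter background trapping in the membrane. Glass, frame rate and labeling density are shared across groups, and partial transfection hardly matters when we select labeled cells.

Let's therefore use wild-type HaloTag-KRAS, serum-starved like every other group, pretreated for about an hour with an EGFR kinase inhibitor, starting with 1 µM afatinib. We keep the drug present during the same EGF addition and imaging window, give the other groups matched vehicle, and record twenty control cells of similar expression across the same three days.

We should confirm by RAF-binding-domain pull-down that the tagged protein carries little GTP, and check with the anchor-only construct that the drug doesn't shift background trapping. We can be fairly confident of a baseline below stimulated wild-type, though much less sure where S17N will fall.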